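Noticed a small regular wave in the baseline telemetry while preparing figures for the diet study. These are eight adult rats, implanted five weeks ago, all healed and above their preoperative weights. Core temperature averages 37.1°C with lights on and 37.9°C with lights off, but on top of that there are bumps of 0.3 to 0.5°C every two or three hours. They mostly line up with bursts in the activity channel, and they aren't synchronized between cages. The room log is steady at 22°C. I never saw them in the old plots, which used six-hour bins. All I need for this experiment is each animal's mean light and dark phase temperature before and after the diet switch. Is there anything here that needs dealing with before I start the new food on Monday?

No, go ahead on Monday. Those bumps are normal ultradian rhythms, tied to bouts of waking, moving and feeding. Their size and spacing are typical, and the match with activity and lack of synchrony between cages point to the rats themselves. Your six-hour bins simply averaged them out.

Averaging each full light and dark phase will do the same, so leave them in without filtering. I'd use the last three to five baseline days and an equally long window on the new diet, giving each rat one light and one dark mean per period. Exclude dropouts and the hour or two after cage changes or weighing, using the same rule throughout.

Keep the raw temperature and activity files, since they'll help show whether any diet effect follows a change in activity.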